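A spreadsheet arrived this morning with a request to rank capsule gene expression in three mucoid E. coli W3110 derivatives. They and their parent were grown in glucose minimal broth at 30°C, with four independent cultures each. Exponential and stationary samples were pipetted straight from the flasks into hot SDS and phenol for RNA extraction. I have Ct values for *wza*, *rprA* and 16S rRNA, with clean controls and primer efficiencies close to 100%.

Is there anything about colanic acid that would distort this ranking? It causes trouble when expression is inferred from colony slime, which can mostly reflect shedding, or when a harvest spin leaves encapsulated cells in the discarded liquid. These numbers measure transcripts, and the samples went directly from flask to lysis mixture. No cells were sorted by how well they sediment, so I can analyze the sheet in the standard way.

For every culture, I will take the *wza* Ct minus the 16S Ct. From that I will subtract the parent's average difference for the same phase, giving ΔΔCt. Fold change is then 2^(−ΔΔCt). I will do the statistics on the Ct differences, treating each independent culture as one replicate, and repeat the calculation for *rprA* to see whether Rcs activity follows the same order.

My report will give one *wza* ranking for exponential growth and one for stationary phase, with confidence intervals and a note of any strains too close to separate. I have everything needed to finish it today.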